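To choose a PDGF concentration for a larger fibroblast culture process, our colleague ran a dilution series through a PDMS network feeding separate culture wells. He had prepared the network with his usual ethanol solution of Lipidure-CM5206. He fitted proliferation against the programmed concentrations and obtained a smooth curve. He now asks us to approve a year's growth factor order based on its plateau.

A curve like this pairs a measured response with an assumed dose. If the network retains PDGF, the cells see less than was programmed, the plateau appears at too high a concentration, and the order is inflated. A smooth fit cannot exclude this.

His coating offers little reassurance, since PDMS given Lipidure in ethanol can remain about as sticky as untreated material. Effective blocking comes from a mostly chloroform solution, probably through swelling that embeds the chains.

Before approval, he should treat a new bonded network with 143 mg polymer in 2 mL ethanol and 18 mL chloroform, which is 0.5 wt%. This requires a hood, glass and PTFE fittings, and a brief fill tested on a spare. After draining, he should wait for the original dimensions and a stable mass, then sterilise and rinse.

Because results with albumin do not guarantee PDGF delivery, he should assay each outlet while repeating the series. We can then size the order from a curve fitted to delivered concentrations.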